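Cut the donor inside the cell instead of pre-cutting it

When targeting a gene with a plasmid donor, it is natural to linearize the DNA first, since free ends promote recombination. In electroporated HT1080 human fibrosarcoma cells, pre-cutting is the worse choice. A donor cut beforehand with I-SceI, within 5.4 kb of HPRT homology, gives only about a third as many hygromycin-resistant colonies per viable cell as circular donor delivered with an I-SceI expression plasmid. Targeted clones also make up a smaller share of those colonies, and you may recover none.

Supplying I-SceI inside the cell drives most targeting by the circular donor, raising it roughly tenfold. Why pre-cutting does worse isn't established. Linear DNA may be degraded faster, or less of it may reach the nucleus.

Electroporate 10 micrograms of circular donor with 12.6 to 13.3 micrograms of plasmid expressing nuclear-localized I-SceI in 0.8 mL. Expect on the order of one targeted clone per thousand resistant colonies. Supplying I-SceI as 1 to 5 micrograms of mRNA or from a Sendai virus vector also works.

Edits near the cut are often lost, possibly through exonuclease attack or mismatch repair. Expect a fifth to a third of targeted clones to keep an edit 0.3 to 0.55 kb away, and about two thirds at 1.2 kb, although which side the cut lies on may also contribute. Better retention need not mean more edited clones, as cutting at 1.2 kb targets less often than at 0.55 kb. Place the cut roughly 0.5 to 1.2 kb from the edit, a range with no established optimum.

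Targeting inserts the whole plasmid and duplicates the homology region. Check both junctions by PCR, confirm loss of the unmodified locus if it is single-copy, as HPRT is here, and sequence the edit. With HSV thymidine kinase in the backbone, ganciclovir counterselection recovers clones that have lost that backbone, but recheck them, since only a minority of survivors both lose it and keep the edit.

The advantage over pre-cutting holds across cut positions at HPRT in electroporated HT1080 cells. Don't assume it extends to other loci, cell types, delivery methods or nucleases, or to editing that cuts the chromosome.

If you need only ordinary stable integrants, pre-cut donor still supplies them. Before blaming its lower yield on linearity, match total DNA with empty vector and compare resistant colonies per viable cell.

For targeted edits in this system, and as the starting point in similar ones, keep the donor circular and supply I-SceI inside the cell.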